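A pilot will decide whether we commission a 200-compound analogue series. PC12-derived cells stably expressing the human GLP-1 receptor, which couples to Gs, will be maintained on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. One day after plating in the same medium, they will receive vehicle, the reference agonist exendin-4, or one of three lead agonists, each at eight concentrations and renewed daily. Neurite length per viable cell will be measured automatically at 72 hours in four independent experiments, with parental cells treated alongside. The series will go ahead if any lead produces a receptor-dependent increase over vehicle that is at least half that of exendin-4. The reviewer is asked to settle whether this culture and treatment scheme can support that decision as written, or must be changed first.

My first doubt is the 15% serum, since PC12 differentiation is often run in low serum. But these agonists act through Gs, and cAMP can drive neurite extension in PC12 cells in complete medium within a few days. Serum might reduce the response, but the leads are judged against exendin-4 under the same conditions, and withdrawing it would add survival effects to the comparison. I see no reason to lower it.

Once a lead enters the medium, it could bind albumin or, if it is a susceptible peptide, be cleaved by serum DPP-4, which exendin-4 resists. That could understate its potency. However, nothing stated suggests these leads are labile, they are renewed daily, and the criterion concerns response size across eight concentrations. Moderate losses would mainly shift the curve along the concentration axis.

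At the cell, a lead could act on another target, but the parental cells should expose that. The receptor could desensitize or internalize over 72 hours, though exendin-4 faces the same machinery, and failure to sustain a signal is a legitimate result for an outgrowth assay.

The cells themselves may keep dividing, detach or die. Collagen supports attachment, and four days in total is manageable at ordinary imaging densities. If cAMP slows division, length per viable cell could rise partly through a smaller denominator. That effect would still be receptor dependent and apply to the reference too, and the measurement already supplies the cell counts needed to recognize it. Finally, half of a negligible reference response would mean little, but vehicle and exendin-4 curves in four independent experiments will show directly how large the window is.

I am fairly confident that the scheme can support the decision, and I would approve it as written.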